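Dear colleague,

Whatever a blocker does on the side gets entered in its intended target's account. Neuroscientists estimate a channel's share of calcium entry by blocking it and subtracting. But T-type channel blockers also shrink the local voltage spike, which should open fewer channels of other kinds. The share of calcium entering through T-type channels themselves is therefore probably overstated. Any forecast from a drug carries this risk, which brings me to your plan.

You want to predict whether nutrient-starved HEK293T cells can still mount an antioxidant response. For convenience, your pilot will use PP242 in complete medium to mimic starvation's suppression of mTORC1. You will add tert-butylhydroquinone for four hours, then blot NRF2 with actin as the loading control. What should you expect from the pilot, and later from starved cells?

You are letting a compound represent a physiological state. That works only if its effect travels through the pathway they share. PP242 is your channel blocker, and any extra action is your shrinking spike. You could decide that starved cells cannot respond when they can. Unlike the neuroscientists, you have no known second process to monitor, so you need independent routes to mTOR.

Be prepared for the two experiments to disagree. PP242 can prevent NRF2 induction in this line while starvation, Torin1 and rapamycin preserve it, so the block is probably off-target. Don't let NRF2's fast turnover persuade you that mTORC1 must be required. Experience elsewhere is mixed, so put serum and amino acid deprivation in the pilot itself, alongside vehicle and all three drugs, each with and without activator. Match Torin1, starting at 250 nM, to PP242 by phospho-S6K and phospho-4E-BP1. If only PP242 blocks induction, drop it as your mimic.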